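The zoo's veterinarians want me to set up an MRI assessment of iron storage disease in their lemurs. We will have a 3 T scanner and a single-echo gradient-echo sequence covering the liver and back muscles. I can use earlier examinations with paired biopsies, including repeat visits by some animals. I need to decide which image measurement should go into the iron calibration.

I shouldn't assume that dividing by muscle helps. In minipig spin echo on at least one 1.5 T system, it worsens the biopsy fit at TE 12 ms, TR 300–1000 ms and up to 34 mg/g dry tissue. For lemurs on gradient echo, that only tells me to test.

I'll regress ln(iron) separately on mean liver signal and on liver/muscle, predicting each animal from all the others. If liver alone gives smaller errors and scaling holds steady, I'll use it with phantom monitoring. If it doesn't, or both tissues shift together between visits, I'll take the ratio.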